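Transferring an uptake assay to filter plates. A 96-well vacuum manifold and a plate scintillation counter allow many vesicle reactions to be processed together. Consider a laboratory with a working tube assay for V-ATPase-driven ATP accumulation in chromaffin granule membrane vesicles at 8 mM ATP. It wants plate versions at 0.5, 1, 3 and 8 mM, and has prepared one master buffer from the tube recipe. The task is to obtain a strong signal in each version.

Chloride should be left out of the master buffer and dispensed separately. Its effect on uptake passes through a maximum, near 5 mM at 1 mM ATP and probably around 10 to 20 mM at 4 to 8 mM ATP. A recipe developed for abundant substrate can thus become inhibitory when substrate is reduced.

Assign nine columns to 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, equalizing salt with gluconate. Give each ATP concentration two rows, one containing bafilomycin, and prepare replicate plates. The column with the greatest difference between paired rows sets the working chloride for that version. For intermediate ATP concentrations, interpolate along a straight line fitted to these optima. The guide values apply to bovine material, so the plate results take precedence.

Common reagents also need scrutiny. Low millimolar sulfate or phosphate halves transport, and phosphoenolpyruvate does so at about 20 µM. Magnesium acetate and regeneration by creatine phosphate with creatine kinase avoid adding these inhibitors.

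Wells silenced by excess chloride generally retain most of their oxonol V response. Their remedy is less chloride, and boosting potential with ionophores will not revive them.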